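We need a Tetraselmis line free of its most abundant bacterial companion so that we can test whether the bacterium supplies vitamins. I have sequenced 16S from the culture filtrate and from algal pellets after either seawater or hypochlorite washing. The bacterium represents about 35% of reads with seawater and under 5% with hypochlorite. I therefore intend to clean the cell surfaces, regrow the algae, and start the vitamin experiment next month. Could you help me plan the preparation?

A drop like yours can arise when bleach removes surface bacteria, when it removes the abundant extracellular stage of an internal resident, or possibly when it damages DNA inside the host. In the last two cases, your cleaned algae could still carry the bacterium and spoil the vitamin comparison. Evidence on those alternatives is sparse, so test your own strain.

1. Record both percentages and treat the taxon as closely associated, with its location still open. Their ratio cannot tell you how many bacteria are sheltered inside.
2. Build a phylogeny to see whether it belongs to an obligately intracellular group, and screen by 18S sequencing for alternative hosts.
3. Before committing to surface cleaning, image many rinsed cells by taxon-specific fluorescence in situ hybridization. Include an antisense control and examine orthogonal confocal sections.
4. If the signal is confined to the surface, proceed with washing. If some is internal, isolate single algal cells and screen for clones that lack the bacterium.
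5. In either case, confirm its absence by taxon-specific PCR over several subcultures before testing vitamins.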